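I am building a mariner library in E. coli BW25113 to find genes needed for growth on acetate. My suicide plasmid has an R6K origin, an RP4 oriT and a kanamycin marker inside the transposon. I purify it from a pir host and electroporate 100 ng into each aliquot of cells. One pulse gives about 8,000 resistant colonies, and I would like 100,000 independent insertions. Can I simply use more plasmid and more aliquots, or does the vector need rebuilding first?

Keep the vector and scale up.

Plasmids like yours can cause trouble when they are delivered by a large excess of live RP4 donors. They lack entry exclusion, so donors engage the same recipient repeatedly and can kill it. In that setting, expressing trbK from the transferred DNA protects the cells. You are electroporating purified DNA, however. There are no donors or mating contacts, so the oriT is idle and trbK would have nothing to block.

1. Prepare one large batch of electrocompetent cells, washing them thoroughly in ice-cold 10% glycerol. Desalt the plasmid so that larger amounts do not cause arcing.

2. Pulse equal aliquots with 100, 300 and 1,000 ng, keeping the added volume small and constant. Include an aliquot without DNA to check for spontaneous resistance.

3. Add warm SOC immediately and let the cells recover for one hour. Much longer outgrowth raises the colony count mostly by producing siblings of existing mutants.

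4. Plate dilutions on kanamycin and calculate total resistant colonies per pulse. Choose the DNA amount at which that total levels off, or the highest amount if it is still rising.

5. Divide your target by the yield per pulse. At your present yield, 100,000 divided by 8,000 rounds up to 13 pulses. Plan on about 20 to allow for siblings and repeated sites.

6. Check a couple of dozen colonies by PCR for the presence of the transposon and the absence of the backbone. This distinguishes clean transposition from retention of the whole plasmid.

7. Run the full set, spread the cells thinly enough to obtain separate colonies, then pool them and freeze aliquots in glycerol.

8. Sequence the transposon junctions and count unique insertions before starting the acetate screen. If you fall short, add further independent electroporations.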